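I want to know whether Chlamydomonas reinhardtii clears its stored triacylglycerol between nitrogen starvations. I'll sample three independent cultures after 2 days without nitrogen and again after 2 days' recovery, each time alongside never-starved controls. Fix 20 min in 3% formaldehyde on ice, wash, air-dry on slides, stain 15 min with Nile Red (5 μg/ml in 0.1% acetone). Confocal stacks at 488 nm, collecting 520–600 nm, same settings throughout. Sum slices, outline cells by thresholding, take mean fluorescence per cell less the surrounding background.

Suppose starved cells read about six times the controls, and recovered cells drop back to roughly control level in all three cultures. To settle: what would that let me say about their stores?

The reading depends on whether light in this channel really comes from stored lipid, since the cells are full of pigment and Nile Red also enters membranes. Chlorophyll is excited at 488 nm, but it emits around 680 nm, well beyond the 600 nm cutoff. Nile Red in polar membranes is shifted towards the red, whereas in neutral lipid droplets it gives a strong yellow-gold signal inside the collection window. Some membrane signal and weak autofluorescence will get through, and these will make up part of the control reading.

For that background to explain the result, it would have to rise several-fold during starvation and then fall again. Nitrogen-starved Chlamydomonas loses chlorophyll and thylakoid membrane, so the main sources move in the wrong direction, and the remaining autofluorescence is too faint beside stained droplets to plausibly supply a sixfold rise. Triacylglycerol is the main neutral lipid that accumulates under these conditions. Background therefore does not change the interpretation.

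The never-starved controls provide a baseline at each sampling, the settings are constant, and the change is large and repeats in all three independent cultures. I would report each culture's mean relative to its matched control, treating the cultures as the three replicates, and show representative images. The sixfold figure should be given as a change in fluorescence, since the measurement is not calibrated to lipid mass.

I could say that the cells build up substantial neutral lipid stores, principally triacylglycerol, during 2 days without nitrogen, and that these return to roughly the never-starved level within 2 days of resupply. Cell for cell, the extra store is cleared to the resolution of this assay, so a second starvation begun at that point would start from about the normal baseline.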